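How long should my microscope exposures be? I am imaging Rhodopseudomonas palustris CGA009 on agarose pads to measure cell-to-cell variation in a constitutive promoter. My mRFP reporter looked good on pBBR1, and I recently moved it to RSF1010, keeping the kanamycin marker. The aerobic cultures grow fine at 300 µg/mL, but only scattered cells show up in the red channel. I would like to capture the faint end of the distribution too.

Longer exposures cannot reveal a reporter that is missing. In CGA009, kanamycin can maintain pBBR1-mRFP yet leave most cells apparently without the RSF1010 version. Switch to gentamicin resistance and select at 300 µg/mL. Check both versions of your actual plasmid by qPCR on mid-exponential total DNA, dividing marker copies by chromosomal dxs copies. Anything under one signals poor maintenance. Weak killing is only the suspected cause, so also time wild-type arrest in each drug and allow ten days for recovery on antibiotic-free plates. Measure promoter variation once maintenance is confirmed.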